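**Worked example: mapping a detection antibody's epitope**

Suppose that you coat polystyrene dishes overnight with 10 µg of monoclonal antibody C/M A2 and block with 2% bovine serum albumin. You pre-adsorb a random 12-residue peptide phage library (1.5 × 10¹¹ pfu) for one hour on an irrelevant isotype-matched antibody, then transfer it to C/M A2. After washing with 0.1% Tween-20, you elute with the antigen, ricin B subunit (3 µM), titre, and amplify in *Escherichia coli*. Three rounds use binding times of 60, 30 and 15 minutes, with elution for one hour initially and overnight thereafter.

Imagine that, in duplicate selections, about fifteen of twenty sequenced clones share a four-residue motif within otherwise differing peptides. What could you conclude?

Let's ride along with one phage. It first spends an hour with the irrelevant antibody, where a taste for constant regions or the dish surface tends to remove it. It then meets C/M A2 and must hold on through detergent washes. When B subunit arrives at 3 µM, antigen occupies vacated binding sites and prevents the phage from rebinding. Overnight elution gives even tight binders time to leave, and the phage remains infectious throughout.

Could we instead be following a plastic or albumin binder, or simply a fast grower? Some will leak off overnight and amplify. To explain fifteen of twenty clones, however, they must outcompete specifically displaced phages in both selections, despite pre-adsorption, blocking and washing. That is unlikely. Fast growth also tends to give us one repeated clone, whereas we see different peptides sharing a motif.

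Could our phage bind the B subunit itself, perhaps by mimicking a sugar? It meets that protein only after washing, so this ability cannot help it survive the main selection step.

We can conclude that the motif very probably binds the antigen-binding site of C/M A2 and mimics key contacts in its epitope. We next align it with the B subunit sequence. A match on an exposed segment identifies the likely core of a linear epitope, while no match suggests a conformational epitope or a structural mimic. Four residues need not be the whole footprint. Competition by a synthetic motif peptide, lost when those residues are substituted, would confirm their role.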